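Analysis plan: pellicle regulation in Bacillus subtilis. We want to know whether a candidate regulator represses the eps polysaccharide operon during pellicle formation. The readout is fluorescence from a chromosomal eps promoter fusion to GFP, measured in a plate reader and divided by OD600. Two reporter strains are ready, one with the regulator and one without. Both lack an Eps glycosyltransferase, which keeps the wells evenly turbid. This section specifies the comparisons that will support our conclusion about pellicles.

Measure the regulator's effect both with and without the glycosyltransferase, and base the pellicle conclusion on the strains that make matrix. Blocking polysaccharide synthesis can change how the pathway's promoter responds to a regulator, even though the deleted gene encodes an enzyme. The existing pair could therefore show repression that almost disappears in a normal pellicle, whichever instrument reads the reporter.

1. Place the identical reporter in wild type, the regulator mutant, the glycosyltransferase mutant and the double mutant. Designate the first two as the primary comparison.

2. Grow independent cultures of all four together in standing pellicle medium, with reporter-free controls for autofluorescence. Shaken cultures may behave differently.

3. Homogenize each entire culture, pellicle included, and confirm that repeat aliquots agree, since aggregates can distort the primary comparison. Divide background-corrected fluorescence by OD600. If aggregates remain, lyse thoroughly without denaturing GFP and use fluorescence per total lysate protein for every strain.

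4. For each background, report the ratio and the difference between activities without and with the regulator. Fit a two-way ANOVA, log(activity) ~ regulator + matrix + regulator:matrix. The last term tests whether the ratios differ.

5. If the ratios agree closely, accept the dispersed pair as a substitute under these conditions. If only that pair shows an effect, reconstruct the strains to rule out secondary mutations. Describe an effect that survives reconstruction as background dependent, and make no claim that it operates in normal pellicles.

6. If the primary comparison shows little change, examine other components, such as TasA, using deletions and reporters. Pellicles can need Eps even if this regulator hardly affects its transcription.

Evidence for such interactions is narrow, their cause is unsettled, and the harvest precautions are not validated. We will assume no size or direction in advance and let the four strains show what applies here.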